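How much a compartment holds depends on removal as well as supply. I've just read two illustrations. At repaired DNA breaks in yeast, a chemical tag on new histones may never build up even though the histones arrive, probably because enzymes promptly erase it.

The other concerns bacteria counted inside macrophages bathed in antibiotic. Strains that often get out alive are killed outside, and so look bad at surviving inside. In each case, unseen removal changes the story, which bears on my next job.

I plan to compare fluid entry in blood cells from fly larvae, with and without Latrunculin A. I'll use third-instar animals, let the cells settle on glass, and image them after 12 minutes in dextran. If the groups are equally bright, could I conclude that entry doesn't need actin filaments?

I'd be inferring supply from contents, although smaller supply and smaller losses can balance. Dextran is my tag or bacterium, and recycling to the medium removes it. If the drug slows recycling, I could wrongly clear actin of any role.

That's unproven for these cells. But cultured S2R+ cells return about 40% of loaded dextran within 5 minutes, and Latrunculin A inhibits both directions, obscuring an entry defect above 50%. Equal brightness would establish only equal accumulation. I'll use a 1-minute pulse at 1–2 mg/mL, check linearity, and separately follow washed, preloaded cells through 5 minutes of release in drug or vehicle.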